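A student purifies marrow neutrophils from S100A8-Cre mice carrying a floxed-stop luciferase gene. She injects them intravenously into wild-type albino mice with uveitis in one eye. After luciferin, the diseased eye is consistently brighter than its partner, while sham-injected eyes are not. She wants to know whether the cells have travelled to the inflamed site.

**When can this driver mislead?** In mice that carry the reporter themselves, an inflamed eye can fail to stand out, possibly because surrounding skin also glows. LysM-Cre is the better starting choice there.

**Does that concern apply here?** It does not. Her recipients are wild type, so only the transferred cells make luciferase, and the eyes already differ clearly.

**How should she proceed?** She should keep her donors, compare ocular flux with fellow eyes and shams as usual, and read the excess as donor cells reaching the eye or its immediate surroundings.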